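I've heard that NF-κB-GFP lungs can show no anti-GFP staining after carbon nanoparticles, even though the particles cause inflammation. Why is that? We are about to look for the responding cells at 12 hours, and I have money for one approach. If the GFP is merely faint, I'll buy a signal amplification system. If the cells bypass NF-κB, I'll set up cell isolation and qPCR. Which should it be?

The cause has not been established: GFP may be below detection, or type II cells may use another pathway. You can still choose now. Set up isolation and qPCR, which works under either explanation, whereas amplification could help only under the first. Strong LPS staining would not settle the matter or let you exclude unstained cells.

Give each mouse 20 µg of endotoxin-free particles in 50 µl of pyrogen-free water, and give controls water alone. Add a group receiving 0.1 µg of LPS as the macrophage positive control, since you need such a control before declaring a population unresponsive. Collect at 12 hours, with extra macrophage samples at 3 and 6 hours.

Plate the lavage cells for two hours and rinse twice to obtain macrophages. Don't skip this, because total lavage can show increased Tnf and Il1b when purified macrophages do not.

For type II cells, perfuse the lavaged lungs and fill them with 1.5 ml dispase followed by 300 µl of 1% low-melting agarose. Allow 45 minutes at room temperature, mince, and strain through 100, 20 and 10 µm meshes. Leave the suspension on anti-CD45 and anti-CD16/32 dishes for 30 minutes at 37 °C to trap leukocytes, then give fibroblasts 25 minutes to attach. Collect the cells still floating and assess purity with a pro-surfactant protein C stain.

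Run Cxcl1, Cxcl5, Tnf and Il1b on both preparations. Take the average of the Actb and Hprt Cts away from each target Ct, then take the matching vehicle value away from the exposed value. That is ΔΔCt, and induction is 2^(−ΔΔCt). In wild-type mice, expect Cxcl5 to rise around 20-fold in type II cells while macrophages stay flat.

Spend the money on isolation and qPCR, and describe your responders by the genes they induce.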